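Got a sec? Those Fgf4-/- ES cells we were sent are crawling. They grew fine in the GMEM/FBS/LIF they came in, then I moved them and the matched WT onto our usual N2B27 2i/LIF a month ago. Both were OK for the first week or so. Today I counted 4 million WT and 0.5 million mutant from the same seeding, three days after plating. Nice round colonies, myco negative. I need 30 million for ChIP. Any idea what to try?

The likeliest cause is the month without serum. Fgf4 nulls can slow severely in long-term serum-free 2i/LIF, even though MEK is already inhibited. I'd thaw an early vial of both lines onto fibronectin in 2i/LIF plus 10% FBS, keeping 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Remove serum at least a day before the ChIP, since it adds its own signals.

Serum may not restore WT growth, so count the fold expansion per passage, F, split no more thinly than 1:F, and seed at least 30 million/F^k with k passages left. You can also expand in GMEM/FBS/LIF, since you know that works, and switch both to 2i for just the last five to seven days, starting with about 10 million mutant cells.

The mechanism is unknown and lines may differ, so also consider these:

1. Full MEK inhibition may be too much for this line. Try PD0325901 at 0.3 µM or omit it, keeping CHIR99021 and LIF. The nulls resist differentiation anyway, but watch the WT.
2. They may be missing FGF4 signalling outside ERK, such as through PI3K. Try 10 to 25 ng/ml FGF4 with 1 µg/ml heparin, but don't count on it replacing serum under MEK inhibition.
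3. You may be losing them at splits and feeds, because round 2i colonies detach easily and sparse cultures then struggle. Use Accutase, seed at 20,000 to 30,000 per cm² and coat with laminin.

To tell these apart, seed both current cultures in duplicate in 2i/LIF with and without 10% FBS, low PD, no PD, added FGF4, 2i/LIF on laminin, and the original serum medium. Count attached and floating cells the next morning, and count again on day three. A deficit on day one points to attachment or survival, while a gap that opens later points to growth. Keep counting over later passages, as the slowdown can return.

If they stay slow even in serum, discard this culture and use the early vial, or ask the sender for another, along with their culture conditions.

Give both genotypes the same serum history and final medium, since serum, MEK inhibition and FGF4 all affect chromatin. You can also crosslink batches as they come, freeze the pellets at −80°C and pool them to reach 30 million.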